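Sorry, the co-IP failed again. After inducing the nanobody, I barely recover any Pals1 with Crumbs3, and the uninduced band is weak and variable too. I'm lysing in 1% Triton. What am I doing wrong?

Possibly very little. The weak uninduced band suggests marginal extraction or a complex that falls apart during handling, and the nanobody may be causing real loss on top of that. First, blot input, pellet, unbound and eluate for both proteins, with and without induction.

1. If Pals1 is soluble and Crumbs3 is captured alone, suspect dissociation. Try 0.5% NP-40, 150 mM NaCl, 50 mM Tris pH 7.5 and 10% glycerol with protease and phosphatase inhibitors. Use fresh, cold lysate, bind for two hours and wash three times quickly.
2. If either stays in the pellet, extraction is limiting. Compare Triton with and without 60 mM octyl glucoside, and keep confluence consistent, since junction maturity affects solubility.
3. If Crumbs3 stays unbound, check the antibody and tag. Pals1 binds the extreme C terminus, so a tag or antibody there can interfere. If capture drops only after induction, the nanobody may mask the epitope, particularly with GFP beads. Use another epitope or pull down Pals1.
4. If input falls after induction, you may be seeing degradation, so try an earlier time point.

If recovery remains poor, crosslink intact cells with 1 mM DSP in PBS for 30 minutes, quench with Tris and elute with reducing buffer. Once the baseline is reliable, normalize Pals1 to recovered Crumbs3 and compare against an irrelevant nanobody.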